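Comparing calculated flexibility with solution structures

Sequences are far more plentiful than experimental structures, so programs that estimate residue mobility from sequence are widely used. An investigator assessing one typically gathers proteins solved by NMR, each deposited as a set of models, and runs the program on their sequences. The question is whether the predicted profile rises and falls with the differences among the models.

An NMR ensemble arises from repeated structure calculations against the same experimental restraints. The retained models diverge where restraints are sparse, whether through motion or missing information. Loops generally diverge most, so any program sensitive to secondary structure will correlate with the spread, even after allowance for disorder.

A meaningful assessment therefore asks the program to surpass an elementary rule. Secondary structure is predicted from sequence, and helix, strand and coil receive the values 1, 2 and 3. Observed variability is taken as each residue's mean RMSD over sliding, locally superposed ten-residue segments. Program and rule are each compared with this profile by Spearman correlation, with tied ranks averaged. Their differences, one per protein, are summarized by the median and assessed with the Wilcoxon signed-rank test. Only a significant advantage demonstrates additional skill.

The top of the practical scale comes from a simulator given the experimental structure, such as CABSflex, and lies near 0.7. That value rests on limited evidence from small proteins and should be recalculated for the collection at hand.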